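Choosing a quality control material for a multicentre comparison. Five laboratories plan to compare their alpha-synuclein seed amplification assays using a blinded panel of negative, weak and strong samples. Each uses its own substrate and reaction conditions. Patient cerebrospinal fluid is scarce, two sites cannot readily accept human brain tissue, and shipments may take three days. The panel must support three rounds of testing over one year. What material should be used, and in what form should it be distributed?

Use one batch of sonicated recombinant human alpha-synuclein fibrils, spiked into a synthetic cerebrospinal fluid containing albumin, with unspiked matrix as the negative. Pilot a tenfold series at all five sites, since sensitivities and matrix effects will differ. Set the weak sample about tenfold above the least sensitive site's endpoint and the strong one 100 times higher.

Distribute coded, single-use aliquots in low-binding tubes, stored at −80 °C and shipped with a logger and five days of dry ice. Prepare all three rounds plus spares together, recoding each round. Freezing and thawing can make dilute fibrils in water seed faster, so weak samples look stronger. Fibrils in real cerebrospinal fluid seem less affected, but synthetic fluid is uncertain, so compare fresh and frozen aliquots and set levels using frozen ones. Allow one thaw only, and recheck before each round, since storage can also reduce seeding.

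Fibrils compare analytical performance, not diagnostic sensitivity, so add a pooled patient fluid sample if possible. If an assay responds poorly to them, try seeds amplified from patient fluid.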